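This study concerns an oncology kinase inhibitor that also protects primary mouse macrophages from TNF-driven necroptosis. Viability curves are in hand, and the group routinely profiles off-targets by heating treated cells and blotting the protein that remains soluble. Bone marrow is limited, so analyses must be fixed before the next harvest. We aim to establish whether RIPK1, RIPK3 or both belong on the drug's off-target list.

The primary RIPK3 analysis will use recombinant mouse kinase domain. The cellular heating assay lacks a usable positive control, because GSK′872 binds purified RIPK3 yet leaves the endogenous protein's melting curve overlapping with vehicle. That evidence covers few cell types, but we will not assume macrophages differ.

We will record SYPRO Orange melts with threefold drug dilutions from 30 µM, alongside vehicle and 30 µM GSK′872. Traces will be truncated after their peaks, and Boltzmann midpoints will be compared with vehicle. Inhibition will be measured by ADP detection after four hours with 10 nM RIPK3 and 10 µM ATP, taking 1 µM GSK′872 as complete inhibition.

RIPK3 will be listed if the drug shifts and inhibits it. Its kinase domain will be classed as probably spared if the drug does neither while GSK′872 does both. Other outcomes will remain unresolved.

Macrophages will be used for RIPK1 thermal shifts, controlled with Nec-1s. Spare cells may be used to check RIPK3 with the drug and GSK′872, but an unchanged curve will be reported as uninformative.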